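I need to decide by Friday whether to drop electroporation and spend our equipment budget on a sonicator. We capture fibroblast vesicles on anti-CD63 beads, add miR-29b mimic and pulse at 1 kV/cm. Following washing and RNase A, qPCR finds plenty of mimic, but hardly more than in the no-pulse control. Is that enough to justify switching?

Ordinarily one takes a flat pulsed-to-control ratio as failure, but that assumes cleanup removes external mimic. Antibody beads retain mimic through washes and RNase A, potentially burying real loading under a shared background.

Postpone the purchase and repeat the run. First give every tube 25 µg/mL poly(A) RNA for 5 minutes to block the beads, and add mimic afterwards. Then try 0, 1 and 3 kV/cm, since your current field may be too gentle. These settings have had limited testing, so confirm that blocking reduces your control signal before judging electroporation.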